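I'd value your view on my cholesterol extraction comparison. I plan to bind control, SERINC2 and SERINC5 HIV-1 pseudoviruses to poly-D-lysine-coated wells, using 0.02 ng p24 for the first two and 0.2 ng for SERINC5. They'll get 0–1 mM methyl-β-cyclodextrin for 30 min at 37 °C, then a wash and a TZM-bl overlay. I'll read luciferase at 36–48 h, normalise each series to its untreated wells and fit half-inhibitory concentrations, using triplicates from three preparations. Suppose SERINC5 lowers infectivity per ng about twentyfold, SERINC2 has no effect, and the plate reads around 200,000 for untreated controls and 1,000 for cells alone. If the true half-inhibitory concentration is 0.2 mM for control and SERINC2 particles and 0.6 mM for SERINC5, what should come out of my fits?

Your fits should return about 0.2 mM for control and SERINC2 and about 0.6 mM for SERINC5, a roughly threefold shift.

The thing I'd pause over is the tenfold larger SERINC5 input, since more membrane could in principle load up the cyclodextrin and make those particles look resistant. But 0.2 ng of p24 is roughly two million particles, and at something like 100,000 cholesterol molecules each, that comes to under a picomole. Assuming 100 µL per well, 0.2 mM cyclodextrin is 20 nanomoles, an excess of more than ten thousandfold. Even allowing for plenty of accompanying vesicles, both inputs see effectively the same free concentration.

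As for signal, ten times the input at one twentieth of the infectivity puts untreated SERINC5 wells near 100,000, against 200,000 for the other two. Cells alone contribute only 1% and 0.5% of those readings, and the midpoints, around 50,000 and 100,000, sit far above background. Normalising each series to its own untreated wells then removes the twofold difference in starting signal.

Both midpoints also lie within your dose range. The SERINC5 curve won't reach its floor by 1 mM, so fix the bottom at the cell-only level when fitting, and expect a somewhat wider interval on that value. You should see control and SERINC2 overlapping, with SERINC5 clearly to their right.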